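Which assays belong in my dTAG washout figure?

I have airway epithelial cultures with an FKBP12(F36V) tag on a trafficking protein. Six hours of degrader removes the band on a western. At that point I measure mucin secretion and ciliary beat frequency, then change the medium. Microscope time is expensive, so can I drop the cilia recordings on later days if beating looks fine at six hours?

Keep the recordings. A missing band tells you that the protein has gone, but a downstream function may carry on for hours, perhaps using material already delivered. Changing the medium also leaves the cells depleted until residual degrader clears and new protein accumulates. Beating could therefore first slow down just as secretion improves.

Spend your first microscope session on cultures treated continuously for about 1 to 24 hours, with starts staggered so that all are equally differentiated at testing. Find the onset for each assay separately, extending the series if needed. Next, blot after a six-hour pulse to learn how long the protein stays low. If that whole interval exceeds the delay for beating, watch for a decline after washout.

For the figure, run both assays at removal and one and two days later, beside matched vehicle cultures. Label each as unaffected, recovering, persistently impaired or delayed in onset. Slow beating with a faint band may just mean that cilia need more protein.

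This reasoning comes from limited auxin work in worms, so your time courses must decide whether it applies. Rapid protein return would make a late decline less likely.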